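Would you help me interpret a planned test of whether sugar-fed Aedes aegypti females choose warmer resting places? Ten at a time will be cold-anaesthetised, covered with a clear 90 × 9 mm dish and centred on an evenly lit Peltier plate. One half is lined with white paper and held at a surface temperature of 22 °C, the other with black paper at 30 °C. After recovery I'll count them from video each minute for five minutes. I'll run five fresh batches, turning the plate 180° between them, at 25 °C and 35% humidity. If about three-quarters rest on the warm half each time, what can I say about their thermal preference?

To credit temperature, you need it to be the only relevant difference between the halves. Might the mosquitoes favour one side for another reason? Even lighting and turning the plate deal with cues from the room, but the paper turns with the plate, so the warm half is always black. Aedes aegypti strongly favour dark resting surfaces, and that alone could plausibly put three-quarters of them there. They might even prefer 22 °C and have that preference overridden by colour. Five consistent batches won't separate these explanations, because all five share the same pairing.

Line both halves with identical paper, check the surface temperatures, and swap which half is heated between batches. Include a run with both halves at the same temperature, which should give roughly an even split.

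As planned, you could say only that females choose a black surface at 30 °C over a white one at 22 °C. Their thermal preference would remain unknown.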